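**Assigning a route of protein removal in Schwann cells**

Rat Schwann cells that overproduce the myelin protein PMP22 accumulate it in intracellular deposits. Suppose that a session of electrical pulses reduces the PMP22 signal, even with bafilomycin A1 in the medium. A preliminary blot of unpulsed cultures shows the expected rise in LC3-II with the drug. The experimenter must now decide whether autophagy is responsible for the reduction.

An inhibitor must be verified under the conditions of its use. Pulsing can abolish most of bafilomycin's LC3-II buildup, so unpulsed controls may mislead. Prepare vehicle-sham, bafilomycin-sham, and bafilomycin-pulsed cultures, maintain the drug throughout, and collect them all as pulsing finishes, before markers can recover. Loading-normalized LC3-II should rise with the drug and remain high with pulsing. If it sinks toward the vehicle value, the block is unverified, and PMP22 loss does not establish independence from autophagy. This interference is sparsely documented, so test for it in each cell type.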